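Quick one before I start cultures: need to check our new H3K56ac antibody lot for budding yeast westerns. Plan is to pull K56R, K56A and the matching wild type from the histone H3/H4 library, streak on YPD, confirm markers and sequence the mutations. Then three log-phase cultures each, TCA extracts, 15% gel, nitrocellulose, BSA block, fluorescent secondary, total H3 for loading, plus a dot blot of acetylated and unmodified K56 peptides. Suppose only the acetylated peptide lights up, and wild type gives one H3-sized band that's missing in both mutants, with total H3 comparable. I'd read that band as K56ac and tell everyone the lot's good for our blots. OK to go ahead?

What could give a wild-type band that disappears in both mutants without being K56ac? My first candidate is an antibody that needs lysine 56 but ignores its acetylation, since either substitution would destroy that epitope. The mutants alone cannot exclude this, but such an antibody should recognise the unmodified peptide, and yours would not. That peptide might stick poorly to the membrane, although nearly complete loss seems unlikely when its partner differs by one acetyl group. An rtt109 deletion would test acetyl dependence on full-length H3, but it would mostly repeat what the two results already show together.

Next I wonder about other acetylated lysines, particularly H3K9, which would give a band of exactly the same size and which your dot blot does not cover. However, both mutants retain those sites, so a cross-reacting band should persist. Both substitutions would have to nearly abolish acetylation elsewhere to fool you, and I see little reason for that with Gcn5 and Rtt109 still present. K56ac is also abundant in cycling yeast, where it marks newly made H3, so weak cross-reactivity is much less threatening than in mammalian cells.

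Could the band vanish for a technical reason? Poor extraction, degradation or transfer through the membrane should also reduce total H3. TCA rapidly stops deacetylases and proteases. The mutants may have somewhat different cell-cycle profiles, but that should shift an off-target signal rather than erase it. Sequencing and the matched library wild type cover strain mix-ups and histone gene dosage, while a leftover wild-type H3 copy would produce residual signal rather than false reassurance.

I think the risk of a misleading pass is low, so go ahead as planned. With those results, I would be quite confident in reading the band as K56ac and calling the lot good for your budding yeast westerns under these conditions.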